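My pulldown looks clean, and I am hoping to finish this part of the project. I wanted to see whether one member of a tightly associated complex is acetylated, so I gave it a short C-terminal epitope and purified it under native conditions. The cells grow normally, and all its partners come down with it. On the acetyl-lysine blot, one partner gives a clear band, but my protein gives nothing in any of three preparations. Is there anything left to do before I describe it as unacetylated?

This pattern can come from a protein that is truly unmodified, or from one whose tag suppresses its acetylation. Normal growth and assembly cannot distinguish them. Evidence for suppression is limited to one protein, but even short epitopes are suspect, so check yours.

Use cells in which your protein is untagged, and purify the complex through a tagged partner that migrates separately. Verify your band by mass spectrometry, probe with two acetyl-lysine antibodies, and calculate signal per amount of target recovered. If signal appears only without the epitope, your original negative was false.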